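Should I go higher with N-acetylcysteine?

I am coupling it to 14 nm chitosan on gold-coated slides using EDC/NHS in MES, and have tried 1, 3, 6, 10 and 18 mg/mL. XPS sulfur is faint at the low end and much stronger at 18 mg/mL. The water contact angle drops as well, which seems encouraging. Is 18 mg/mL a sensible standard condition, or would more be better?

Check that you still have chitosan at 18 mg/mL. Surplus thiol appears to take over the gold and dislodge the polymer, so sulfur can jump as the coating disappears. Contact angle can keep falling through that damage.

Run buffer-only and EDC/NHS-only slides, and confirm that the finished mixtures are near pH 6.5, since acid also removes chitosan. Then measure dry thickness by ellipsometry and quantify Au 4f. Expect an intact film to show no more than roughly half a percent gold. Discard concentrations where thickness drops below the buffer control and gold rises. Discard any with a 162 eV thiolate signal too, but do not treat its absence as a pass, because the film starts going before that peak emerges.

Among the rest, calculate total sulfur × the fraction of S 2p area at 164 eV, and use the smallest concentration that reaches the plateau. Confirm that film and thiol survive a week in your working buffer.

Around 4 mg/mL is a reasonable first guess, but support for it is slim, so let your own thickness readings decide.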